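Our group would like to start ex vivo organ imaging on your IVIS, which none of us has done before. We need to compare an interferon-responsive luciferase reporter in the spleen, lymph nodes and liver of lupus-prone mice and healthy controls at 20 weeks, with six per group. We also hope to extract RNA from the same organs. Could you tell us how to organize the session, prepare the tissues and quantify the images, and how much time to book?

Book about four hours, plus an hour beforehand to pilot one spare reporter mouse. Stagger mice 15 minutes apart, alternating groups.

Inject D-luciferin at 150 mg/kg intraperitoneally, euthanize at ten minutes, and image at a fixed interval afterward, because signal fades quickly. Arrange organs on black plastic, moistened with 300 µg/ml luciferin in PBS. Use an open filter and auto-exposure, imaging liver separately if it swamps the nodes.

Weigh each organ and put a piece into RNAlater or liquid nitrogen before imaging, then weigh the imaged portion. Take separate, anatomically matched nodes for RNA.

Report background-subtracted flux in photons per second, both total and per milligram. Lupus-prone spleens and nodes can be greatly enlarged, so more light alone needn't mean more interferon signaling. Confirm with Ifit1 or Isg15 qPCR.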